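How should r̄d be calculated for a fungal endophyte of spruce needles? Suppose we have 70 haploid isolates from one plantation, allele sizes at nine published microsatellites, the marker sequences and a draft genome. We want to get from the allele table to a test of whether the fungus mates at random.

For each pair of isolates, let dⱼ be 1 if they differ at marker j and 0 otherwise. Across isolate pairs,

r̄d = Σ cov(dⱼ, dₖ) / Σ √[var(dⱼ) var(dₖ)],

with both sums over marker pairs j < k.

Random mating among unlinked loci gives covariances near zero. Overlapping markers are inherited together, so their covariance is likely to be positive even with sex, shifting r̄d toward apparent clonality. The size of that shift isn't established. Separately named markers do overlap in another fungus's panel, which makes this a risk here.

Hence, locate all nine with blastn and group those that overlap or sit close together. If none do, use all nine. Otherwise, first try keeping one per group, which removes the within-group terms. Because genotypes depend on the markers retained, redefine them and clone-correct before testing with 999 permutations. Repeat with the alternative members.

If the verdict matches the full panel's, call it robust to pruning. If it changes, drop equally many unrelated markers as a control, and use the pruned result, noting whether lost power could explain it.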